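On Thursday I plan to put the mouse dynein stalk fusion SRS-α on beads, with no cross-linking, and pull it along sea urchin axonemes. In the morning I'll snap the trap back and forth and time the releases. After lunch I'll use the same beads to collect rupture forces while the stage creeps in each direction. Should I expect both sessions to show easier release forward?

The loading protocol changes at lunch, and for this non-cross-linked fusion that changes the answer. I should expect faster forward release from the morning's jumps and no detectable asymmetry from the afternoon's ramps. Backward rates should agree, with jumps giving the higher forward rates. Either session alone would therefore tempt me to say too much about the protein. I'll convert the rupture forces to unbinding rates, compare each direction at forces both sessions sample well, and report any disagreement as protocol dependence.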